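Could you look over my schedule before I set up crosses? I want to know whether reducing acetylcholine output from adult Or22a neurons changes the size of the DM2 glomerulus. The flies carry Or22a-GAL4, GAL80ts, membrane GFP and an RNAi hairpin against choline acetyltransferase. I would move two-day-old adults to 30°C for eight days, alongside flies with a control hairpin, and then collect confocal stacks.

Keep your eight days at 30°C. I would ask for older flies and a cooler, shorter induction if you were blocking release with tetanus toxin light chain, because that protein can damage axons and distort the volume being measured. Your flies reduce output through a hairpin, so there is no toxin dose to minimize, and milder induction might just weaken the knockdown. Shift both genotypes together, verify that choline acetyltransferase is depleted, and outline DM2 with the genotypes concealed. Then compare raw volumes between the two groups.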